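Flow cytometry of cattle neutrophils is meant to reveal how well these white cells work in the animal. However, they start dying within hours of bleeding, even on refrigeration, so late processing makes them look feeble. The general point is that lowering a sample's temperature does not necessarily halt its chemistry.

**Worked case**

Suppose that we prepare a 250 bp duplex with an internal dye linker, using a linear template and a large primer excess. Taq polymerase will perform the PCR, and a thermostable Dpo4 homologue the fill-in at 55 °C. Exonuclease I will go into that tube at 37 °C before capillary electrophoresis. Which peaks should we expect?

This plan also trusts a cooled mixture to stay as it was, although its components can still react. Primers stand in for the living cells: they may disappear by an unintended route, and a shrinking primer peak would then exaggerate the cleanup's success.

With Dpo4 itself, primers that pair at 37 °C can be extended into double-stranded dimers before Exonuclease I destroys them. For the homologue, suspect a short extra peak below the product. Prompt handling, which rescues blood, cannot be relied on, because extension competes during digestion itself.

Unless primers are undetectable after PCR, remove polymerases and dNTPs on a column immediately after fill-in. Restore magnesium-containing buffer to 1X and digest. Compare a directly digested aliquot, which should alone show the extra peak if the suspicion is right.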